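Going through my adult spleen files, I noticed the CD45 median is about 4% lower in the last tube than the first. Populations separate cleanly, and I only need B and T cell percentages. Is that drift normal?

Yes, a 4% shift in CD45 median across a run is normal, and it's well within ordinary variation in staining and instrument performance. With cleanly separated populations, it won't affect your B and T cell percentages. As long as your CD45 gate isn't clipping cells in the last tube, use the same gates throughout and report the numbers as they are.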